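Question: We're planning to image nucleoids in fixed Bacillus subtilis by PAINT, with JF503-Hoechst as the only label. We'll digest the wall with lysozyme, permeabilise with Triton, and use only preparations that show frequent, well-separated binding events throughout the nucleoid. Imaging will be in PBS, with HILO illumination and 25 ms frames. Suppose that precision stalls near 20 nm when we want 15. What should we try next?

Best answer: Most people will blame the thick Gram-positive wall, but frequent binding throughout the nucleoid would show that the probe gets in.

I'd look at the one component that seems to have no job. When blinking comes from binding, the medium tends to be picked for being harmless. Yet a solution that isn't needed to switch a dye can still affect how much light it gives, probably by changing its local environment. If PBS leaves your probe dim, each position will be less certain than it could be, and you might wrongly decide that Bacillus allows nothing better.

In fixed E. coli, this probe needs no switching buffer but is brighter in Tris with cysteamine (MEA), where precision improves from about 18 to 12 nm. Binding times stay similar, so fear of thiol-induced blinking is no reason to leave MEA out. For your organism, the gain is only a suspicion until you check it.

Make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusting to pH 8.0 after adding the MEA. Use the whole recipe, since the responsible ingredient is unknown. Image the same cells in both buffers with identical settings and probe concentration, washing at least three times between them. Before merging consecutive localisations, compare photons per frame and nearest-neighbour precision. Adopt the new buffer if both improve, events last about as long, and the localisation rate holds steady.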